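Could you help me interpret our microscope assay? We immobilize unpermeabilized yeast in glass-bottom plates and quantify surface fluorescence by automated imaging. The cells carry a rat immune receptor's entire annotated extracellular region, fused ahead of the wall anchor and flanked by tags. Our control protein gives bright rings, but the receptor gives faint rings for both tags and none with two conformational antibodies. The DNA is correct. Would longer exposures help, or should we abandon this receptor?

I would test the insert's ends before doing either. Surface imaging, like flow cytometry, only detects protein that gets out of the cell. An extracellular annotation can include a short hydrophobic segment beyond the fold, which can depress both tags and almost eliminate conformational binding. Longer exposures cannot restore that missing protein.

Start by locating the domain's edges in a structure prediction. Make matched constructs with and without any hydrophobic membrane-proximal overhang, using exon junctions as possible cuts and keeping structural cysteines and needed epitopes. Omit the native signal peptide, since your vector should provide the leader.

Next, image three independent inductions at exposures fixed on your bright control. For each stain, divide the geometric mean intensity per cell by that of the trimmed construct. A drop in both tags means poorer display, and a steeper antibody drop suggests poorer folding as well. Confirm that heating the cells reduces antibody staining.

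Continue with the best version, and consider stabilizing mutations if its binding stays weak. Support for trimming comes from one protein, so your comparison is essential.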